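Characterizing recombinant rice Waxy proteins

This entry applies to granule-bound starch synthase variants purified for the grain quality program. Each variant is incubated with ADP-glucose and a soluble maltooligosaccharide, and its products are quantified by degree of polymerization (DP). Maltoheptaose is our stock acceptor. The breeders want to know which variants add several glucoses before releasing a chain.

1. Measure rates on every available length at equal, subsaturating molarity. Barley's enzyme accelerates and appears processive from about DP8, but rice may differ.

2. Run maltotriose alongside an acceptor at or above any jump, provisionally DP8 to DP10. Short chains can hide processivity, while DP7's faster-reacting products can mimic it.

3. Simulate single additions using measured rates k and concentrations c: dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). This shows what rate differences alone produce.

4. Compare at equal glucose incorporation, looking for excess early long products. Report each length separately, because the mechanism can switch.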